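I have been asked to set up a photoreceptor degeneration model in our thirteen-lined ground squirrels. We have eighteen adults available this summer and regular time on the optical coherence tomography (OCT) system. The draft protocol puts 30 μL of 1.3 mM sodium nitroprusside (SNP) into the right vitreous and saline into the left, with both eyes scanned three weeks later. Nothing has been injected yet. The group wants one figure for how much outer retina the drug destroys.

My first question is what the left eye would tell me. It stands for a healthy retina only if the drug's effect stays on the right, and at damaging doses in this species, SNP can injure the opposite eye too. With equal baselines and fractional losses t and c, I would measure 1 − (1 − t)/(1 − c). If the right eye lost half its thickness and the left a quarter, I would report a third. If both lost half, I would report nothing.

Could I add baselines and subtract the left eye's change? No, because I would still be subtracting drug damage. I need animals that never receive SNP, so I will rewrite the protocol.

1. I will randomize the squirrels to SNP in one eye and saline in the other, or to saline in both, balancing age and injection dates. The treated group needs room for nonresponders.
2. I will scan both eyes before injection and on days 1, 3, 7, 14, and 21. The retina is distorted early on, so I will judge thinning from day 14.
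3. Because lesions are patchy, I will take volume scans and record outer retinal thickness at several registered locations, along with outer band integrity and lesion extent.
4. For each eye, I will calculate loss as 1 − follow-up thickness/baseline thickness. The figure the group wants is mean loss in SNP eyes minus mean loss in controls, with each control's two eyes averaged so that it counts once.
5. I will compare the treated animals' left eyes with controls in the same way. A masked colleague will grade the scans, and I will report how many eyes have lesions.

The evidence for opposite-eye injury is thin and its mechanism is unknown, so I cannot borrow a correction factor. Step 5 will show whether it happens in our animals.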